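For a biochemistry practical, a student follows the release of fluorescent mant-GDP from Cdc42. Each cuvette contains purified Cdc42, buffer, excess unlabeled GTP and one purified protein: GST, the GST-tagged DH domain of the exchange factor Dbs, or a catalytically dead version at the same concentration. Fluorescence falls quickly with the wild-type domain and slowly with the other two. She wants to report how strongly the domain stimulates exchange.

**Question 1. When can a dead DH domain be a misleading negative control?**

It can mislead in cells where non-muscle myosin II suppresses Dbl-family exchange factors by binding their DH domains. The dead fragment may occupy myosin, liberate those enzymes and raise Cdc42-GTP. Findings vary among laboratories, so anyone working in cells should check for this against a tag-only sample.

**Question 2. Could that happen in these cuvettes?**

No. The reactions are assembled from purified components and contain neither myosin nor an endogenous exchange factor. There is no inhibitor to compete for and no restrained enzyme to release. The mutant is an ordinary negative control, and the faster decay with wild type can be read as catalysis.

**Question 3. How should she calculate the result?**

She should use the standard analysis, fitting each trace to F(t) = F(final) + A × exp(−kt), where A is the amplitude and k is the observed rate constant. Fold stimulation is k(wild type)/k(GST), reported with the protein concentration. A mutant rate near the GST rate simply reflects intrinsic nucleotide release.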